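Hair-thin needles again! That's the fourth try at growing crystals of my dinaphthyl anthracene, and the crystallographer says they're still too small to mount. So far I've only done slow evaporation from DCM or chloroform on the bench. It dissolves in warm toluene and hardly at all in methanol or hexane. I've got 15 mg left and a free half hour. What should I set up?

Set up vapour diffusion from toluene, with a slow cooling alongside it. DCM and chloroform evaporate quickly on the bench, giving too many nuclei, and an aromatic solvent may also change the crystal habit.

For the diffusion, dissolve about 6 mg in warm toluene, starting with 1 mL and adding more until it stays clear at room temperature. Filter through a cotton plug and split between two small, clean vials. Stand each, uncapped, inside a larger vial holding 3 to 4 mL of antisolvent, methanol for one and hexane for the other, and cap the outer vials tightly.

For the cooling, dissolve another 4 mg in the minimum of toluene at about 80 °C, then add roughly 10% extra. Cap the vial, stand it in a Dewar or well-wrapped beaker of equally hot water, and let it cool overnight. If it's still clear after two days, move it to a lab fridge. That leaves you 5 mg in reserve.

Keep everything in the dark, because anthracenes can photo-oxidise in solution, and leave the diffusions undisturbed for a week. A shower of fine needles overnight means growth was too fast, so repeat at half the concentration or dilute the antisolvent with an equal volume of toluene. If the needles are better but still thin, use one or two to seed a just-saturated solution. If all three give hair again, recover the material and try chlorobenzene with methanol, or slow vacuum sublimation if you have the equipment.

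Take any crystals over in their mother liquor, since toluene solvates can crumble on drying. Save your best existing needles too, and ask about a microfocus copper source or synchrotron service, where 10 to 20 microns of thickness can be enough.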